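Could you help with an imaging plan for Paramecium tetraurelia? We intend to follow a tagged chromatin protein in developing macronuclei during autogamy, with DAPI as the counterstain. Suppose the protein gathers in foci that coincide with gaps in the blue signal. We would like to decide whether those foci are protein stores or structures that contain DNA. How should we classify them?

Label the cells with an anti-DNA antibody before you call any focus DNA-free. The reason comes from another ciliate. In Tetrahymena thermophila, 14–16 hours after mating types are mixed, the Pdd1p-marked heterochromatin bodies of new macronuclei look depleted with DAPI, although they hold DNA and react strongly with such an antibody. Whether Paramecium behaves likewise is unsettled, but the antibody is the place to start.

Image your tag, DAPI and the antibody in separate channels. Draw the outline of each focus from the tag alone, and describe its staining relative to neighboring nucleoplasm, without converting brightness into an amount of DNA. Process a DNase-digested sample and a sample lacking the anti-DNA primary in parallel. Both must lose the antibody signal before you interpret it.

If the foci are faint with both labels while nearby chromatin stains well, record that neither label showed appreciable DNA there. If they give a clear antibody signal and both controls are clean, classify them as DNA-containing, however dark they look with DAPI.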